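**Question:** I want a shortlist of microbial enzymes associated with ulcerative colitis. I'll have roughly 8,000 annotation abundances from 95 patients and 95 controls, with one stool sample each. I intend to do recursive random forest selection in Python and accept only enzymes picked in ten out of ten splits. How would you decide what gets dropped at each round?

**Best answer:** Class imbalance often comes up first, but your groups are equal.

The demanding part is "ten out of ten". Whenever acceptance needs a perfect record, slight inconsistency in scoring excludes good candidates. Among correlated enzymes, others cover for those dropped, so choosing your method by AUC could leave you with a fine classifier and nothing to follow up.

Choose the importance metric for repeatability. Averaged Gini can preserve a consensus where SHAP, at similar accuracy, preserves none. Other groups have had mixed outcomes, so compare their selection frequencies with your splits held constant.

For each training set, grow 20 forests with distinct seeds and validation subsets. Average their normalized Gini scores and drop everything below the knee of the sorted curve. Repeat for up to five rounds, storing each list. Look first at the round with the highest median AUC, but step back if it leaves only a handful: when colitis is easy to distinguish, further pruning can cost informative enzymes without costing accuracy.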